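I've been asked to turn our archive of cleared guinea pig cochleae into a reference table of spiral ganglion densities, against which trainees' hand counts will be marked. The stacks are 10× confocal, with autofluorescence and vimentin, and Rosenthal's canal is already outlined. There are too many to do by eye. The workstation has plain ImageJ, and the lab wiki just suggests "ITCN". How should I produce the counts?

All I have is a program's name, and I'd be letting that program decide how faint a spot can be and still count. Every peak finder draws that line somewhere, whether or not it shows me. Drawn too low, it lets background into the total, however carefully I enter the object size.

With ITCN, the line depends on which of two versions I fetch. The official ImageJ website's reportedly offers no threshold and runs at 0.0. It yields about 1.6 times a person's count, probably from accepting weak peaks. A trainee who correctly found 100 neurons would be marked against something like 160, and told to look harder.

I'll get the UC Santa Barbara version, then, confirm that it has a threshold field, and enter 0.1. I'll start from a 17 µm diameter and an 8.5 pixel minimum distance, adapted to our pixel size, in about five mid-modiolar sections per region. An experienced colleague can count matching areas from every turn blind, and the totals should come close.

If old counts made at 0.0 turn up, multiplying by 0.63 will do for whole-cochlea estimates. It isn't reliable for single sections, so every section used for marking gets recounted at 0.1.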